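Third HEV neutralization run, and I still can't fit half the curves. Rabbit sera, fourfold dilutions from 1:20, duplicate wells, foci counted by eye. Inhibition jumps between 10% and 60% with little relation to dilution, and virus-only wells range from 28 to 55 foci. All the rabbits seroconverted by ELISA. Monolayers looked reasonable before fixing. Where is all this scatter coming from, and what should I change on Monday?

Most of the scatter is probably counting noise. At 40 foci per well, chance alone gives a standard deviation of about six, so 28 to 55 is unsurprising, and duplicates can swing by over 20 percentage points. The missing dose response suggests there is also little real neutralization underneath, most likely because supernatant virus, if that's what you use, is quasi-enveloped and shielded from antibody.

On Monday, run just two or three sera with these changes:

- Use non-enveloped, lysate-derived virus, alongside your current stock if they differ.
- Aim for 100 to 150 foci per well, with four replicates and eight virus-only wells. That should more than halve the counting noise.
- Include a known neutralizing serum and matched preimmune bleeds, since serum at 1:20 can inhibit nonspecifically.
- Dispense virus from one well-mixed batch, and fill the edge wells with PBS.
- Count blind, with a fixed rule for what makes a focus. Recount an old plate first, and switch to photographs if your counts differ by over 10%.

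If curves appear only with lysate virus, the stock was the problem. If the control neutralizes but your sera stay flat, the rabbits may have made antibody that binds without neutralizing. Report those that miss 50% as below 1:20 rather than forcing a fit.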